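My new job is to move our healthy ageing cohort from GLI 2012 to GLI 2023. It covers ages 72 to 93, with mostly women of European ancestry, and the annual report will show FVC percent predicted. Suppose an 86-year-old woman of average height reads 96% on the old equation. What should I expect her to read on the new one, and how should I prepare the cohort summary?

My first thought is that pooling ancestries lowers her prediction, so she gains. But that treats GLI 2023 as an average, and it is a refitted regression. It predicts slower late-life decline and overtakes every GLI 2012 group at about 78 in women of average height, or 91 in men. She will read below 96%.

The changing ancestry mix with age might contribute, though it cannot alone lift the curve above the European one. Refitting where data are sparse is another candidate. I need the same comparison either way.

I'll calculate both predictions for everyone's age, sex and height before switching, and compare volumes and relative annual decline. Taller members will cross earlier. My code should put the crossing near 78 for a 163 cm woman. This woman's new result is then 96 × old prediction / new prediction.

I also want GLI 2012 Other, because that four-group average keeps the old age trajectory without ancestry labels. I'll put it beside GLI 2023 in the report, split by age and sex.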